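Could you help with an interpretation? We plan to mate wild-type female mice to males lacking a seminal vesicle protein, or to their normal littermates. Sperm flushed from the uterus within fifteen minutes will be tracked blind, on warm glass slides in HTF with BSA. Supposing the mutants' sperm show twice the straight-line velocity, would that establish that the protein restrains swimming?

Your manipulation could change the outside of the cell as well as its motor. Wherever cells can adhere to a chamber, measured progress depends on both, since software may average tethered cells with free ones. If half of the mutant sperm were held throughout tracking, and three quarters of the controls, you would get your doubling with identical swimming, and wrongly call the protein a brake.

That is plausible, because most fresh ejaculated mouse sperm adhere to glass by the head in spite of BSA, probably through the action of gland secretions. Try a thin dried layer of 0.5–1% agarose on slide and coverslip. Validate it against bare glass with fresh ejaculates, since epididymal sperm hardly stick anyway, aiming for about 10% attachment or less and normal beating. Record attachment for every male, and claim an effect on swimming only if it holds among unattached tracks.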